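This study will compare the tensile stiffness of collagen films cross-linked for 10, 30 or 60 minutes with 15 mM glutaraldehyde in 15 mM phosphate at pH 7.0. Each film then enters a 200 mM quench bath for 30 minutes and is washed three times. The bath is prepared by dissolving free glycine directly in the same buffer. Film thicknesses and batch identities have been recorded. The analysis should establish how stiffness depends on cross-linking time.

The quench will be treated as a fixed processing step, using the customary large excess. Such an excess needs closer examination when the amine is supplied as a hydrochloride, or is neutralized with substantial hydrochloric acid. Raising the dose then raises the salt concentration, which can slow the reaction with glutaraldehyde. Here the reagent is free glycine. It brings no chloride and is almost entirely a zwitterion with no net charge at pH 7, so it adds very little ionic strength. There is no added salt to match, and the study will proceed with 200 mM.

Modulus will be calculated from the stress–strain slope over the same strain interval for every film, using each film's measured cross-section. It will be modeled with cross-linking time as a categorical factor and preparation batch as a block. Differences between times will be reported with 95% confidence intervals.

Bath pH, volume, temperature and washing will be held constant. As a routine check, spare films will be tested after washing and on the following day to confirm that stiffness has stopped changing.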